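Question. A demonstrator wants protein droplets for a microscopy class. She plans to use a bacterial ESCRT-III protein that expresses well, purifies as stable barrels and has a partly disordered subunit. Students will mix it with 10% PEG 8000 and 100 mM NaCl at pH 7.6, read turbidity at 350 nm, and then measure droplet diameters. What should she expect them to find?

Model answer. The disorder belongs to the subunit, but the material supplied is an oligomer. Flexible regions often fold or become tethered within oligomers, probably losing the freedom to form a liquid network, so crowding can stick the particles together whole.

The students should therefore see cloudy samples containing irregular aggregates of barrels. They will have no spheres to measure, and may decide that this protein cannot condense.

She should have them disassemble it first. A premix of 64 µM protein in 4 M urea, added to an equal volume of buffered 2 M urea, 200 mM NaCl and 20% PEG, retains 3 M urea. She should check beforehand, by light scattering and circular dichroism, that this keeps the subunits apart with their cores folded, and adjust it if not. Droplets must be identified under the microscope, since aggregates also scatter light. An assembly-defective mutant, run without urea, checks that denaturation isn't responsible.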